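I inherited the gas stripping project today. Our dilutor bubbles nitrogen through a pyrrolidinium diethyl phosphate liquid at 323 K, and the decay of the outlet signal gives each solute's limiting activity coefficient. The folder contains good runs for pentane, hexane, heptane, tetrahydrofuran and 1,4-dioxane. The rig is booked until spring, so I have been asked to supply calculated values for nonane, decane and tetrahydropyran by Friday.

The natural first move would be to send everything through COSMO-RS at BP-TZVPD-FINE. That should suit my cyclic ether, as it would alcohols and ketones. But with this anion it tends to inflate alkanes by an order of magnitude, and long chains like mine suffer most. Retreating to BP-TZVP would leave me well below the truth. I expect BP-SVP-AM1, the cheapest option, to land nearest for nonane and decane, although still on the low side.

Experience elsewhere is mixed, so I need to verify that using our dilutor runs. I will generate matching ion and solute files for all three levels, using AM1 geometries and BP/SVP COSMO single points for the cheap one. Because I treat the ions separately, I must divide the output by two unless the program does so.

Then I will score alkanes and ethers separately by the root mean square of ln(predicted/measured), taking the lowest for each. Getting pentane through heptane in order won't validate the magnitudes. Friday's report will warn that twofold errors remain plausible.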